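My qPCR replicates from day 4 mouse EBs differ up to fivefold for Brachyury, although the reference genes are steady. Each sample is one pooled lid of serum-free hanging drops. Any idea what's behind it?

My best bet is uneven aggregation in the drops. In N2B27, each drop tends to form several EBs of unequal size. Other serum-free media may differ, so check the number and sizes in about ten intact drops. Poor survival and evaporation can add differences between lids. Aggregate size affects when Brachyury comes on, and pooling won't average out something that affects a whole lid. Steady reference genes suggest the RNA input is fine, but say little about differentiation.

I'd move to low-attachment U-bottom 96-well plates, which gather the cells into one EB, with your usual cell number in 40 µl per well. Start from single cells, remix the reservoir often, spin at about 100 g for two minutes and add 150 µl of medium on day 2. Pool 24 to 48 EBs per sample. If you have to keep the drops, use 25 to 30 µl over plenty of PBS, avoid the lid's rim and record EB counts and sizes for each lid before pooling, as you may still get a mixture.

Timing is the next suspect. Brachyury rises and falls sharply around days 3 to 5, so a modest shift can produce a severalfold difference. Harvest at a fixed number of hours after seeding, standardise the starting confluence and wash twice to remove serum, LIF or 2i.

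The third is weak induction. If you add no inducer, serum-free medium favours neural fate, and Brachyury depends on patchy endogenous Wnt and Nodal signalling. If you want mesoderm, 3 µM CHIR from 48 to 72 hours should make it stronger and steadier. If you already induce, use fresh aliquots and one master mix.

Look at your raw Cts first. Fivefold is about 2.3 cycles, so if Brachyury is above roughly 32 and the technical wells disagree, you may be seeing sampling noise and need more cDNA. If they agree, scatter between lids from one suspension points to the drops, while scatter mainly between runs points to the starting cells or timing.

Next time, run three lids beside three plate pools from the same suspension and photograph them on day 2. Should both still vary, sample at 72, 96 and 120 hours to see whether the peak is moving.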